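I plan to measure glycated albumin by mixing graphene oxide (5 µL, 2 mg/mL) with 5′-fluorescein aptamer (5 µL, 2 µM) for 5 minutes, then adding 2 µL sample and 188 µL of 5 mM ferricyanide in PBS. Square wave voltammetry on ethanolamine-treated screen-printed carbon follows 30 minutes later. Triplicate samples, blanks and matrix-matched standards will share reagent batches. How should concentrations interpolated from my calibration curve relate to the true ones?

The voltammetric peak reports how readily ferricyanide reaches the carbon and exchanges electrons with it. Glycated albumin is sensed indirectly, by binding the aptamer and changing the mixture of graphene oxide, DNA and protein at that surface. An interpolated concentration is biased only if something affects this response differently in samples and standards.

The fluorescein could contribute, since it can stack on graphene oxide and might shift aptamer binding. However, it is present at only 50 nM, against roughly 5 mM ferricyanide, so any current of its own is negligible. A change in affinity would alter the slope or working range equally for standards and samples. It would have to nearly abolish binding to defeat the assay, which is unlikely for a terminal label and would be obvious as a flat curve.

Other proteins, particularly unglycated albumin, can also adsorb to graphene oxide and foul carbon. A sample containing no glycated albumin could therefore give a different current from buffer. It should, however, read like the matrix blank, because matched standards carry the same background. Only differences between individual samples and that matrix remain, and these should mainly add scatter when the matching is good.

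Capacity sets the remaining limit. Each reaction contains 10 pmol of aptamer, equivalent to about 0.7 µg of albumin, whereas 2 µL of neat serum would contain roughly 10 µg of the glycated form. Such samples would need dilution onto the responsive part of the curve, with the standards' matrix diluted equally.

Within that range, the interpolated concentrations should agree with the true ones to within the assay's precision, after correction for any predilution and allowance for endogenous analyte in the standards' matrix. The fluorescein should introduce no systematic overestimate or underestimate, because its effects are built into the calibration.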